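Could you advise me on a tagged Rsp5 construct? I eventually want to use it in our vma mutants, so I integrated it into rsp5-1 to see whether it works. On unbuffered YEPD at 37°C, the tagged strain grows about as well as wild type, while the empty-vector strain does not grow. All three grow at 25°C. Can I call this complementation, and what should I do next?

Yes, you can. Growth at 37°C would be ambiguous on YEPD buffered to pH 5, where rsp5-1 grows unaided and the severe defect emerges in combination with a vma deletion. Your plates are unbuffered and your empty-vector control fails as it should, so the ordinary interpretation holds.

Repeat the dilution series with a few independent integrants on the same medium, keeping both controls. Confirm by immunoblot that the tagged protein is full length. Then report that the construct supports Rsp5's essential function and move on to your vma strains.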